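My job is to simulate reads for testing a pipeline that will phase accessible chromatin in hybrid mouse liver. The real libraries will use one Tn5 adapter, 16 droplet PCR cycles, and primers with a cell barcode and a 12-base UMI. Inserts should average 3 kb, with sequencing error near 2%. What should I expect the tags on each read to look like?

The easy code would call the random generator once per end, giving a match about once in 17 million reads. That presumes no information passes between the ends. Yet ends with complementary sequences can meet, and once they do, the shorter can be extended across whatever the longer carries.

Here the adapters would do the pairing, and the overhang is the barcode and UMI. My easy simulation would omit such products, so a pipeline that mishandled them could pass every test.

The geometry doesn't tell me their frequency, and I might have guessed that cycling would erase them. In fact, matching UMIs dominate after 16 cycles, at about 80% of dual-barcode reads on one platform. Fold-back copying is the probable explanation, inferred from read structure.

So I'll start with about half the reads matched, a tenth unmatched and two fifths carrying one barcode, all with a single insert. For matched reads I'll draw one tag, put its reverse complement at the far end, and add errors afterwards, leaving about 62% of UMI pairs in exact agreement. I'll update the proportions from our own library. To pass, the pipeline must retain all three classes and use the UMIs for mutual correction only where they match.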